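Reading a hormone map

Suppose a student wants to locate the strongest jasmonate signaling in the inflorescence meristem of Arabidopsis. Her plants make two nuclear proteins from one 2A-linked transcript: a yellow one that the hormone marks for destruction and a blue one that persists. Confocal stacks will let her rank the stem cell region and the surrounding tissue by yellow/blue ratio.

Ranking by ratio assumes that only degradation varies. Yet one such reporter lacking any degron gives a lower ratio at this meristem's center. Nobody knows why, or whether sensors do likewise, so the ranking may overstate central signaling.

The student should first map a nondegradable version with matching promoter, fluorophores, linker and nuclear targeting. She treats both lines' images alike, scales each image to its mean ratio, and sets the centered maps side by side. She can rank regions directly wherever the control is level. Wherever it sags, she withholds a claim of high signaling until separate evidence supports it.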